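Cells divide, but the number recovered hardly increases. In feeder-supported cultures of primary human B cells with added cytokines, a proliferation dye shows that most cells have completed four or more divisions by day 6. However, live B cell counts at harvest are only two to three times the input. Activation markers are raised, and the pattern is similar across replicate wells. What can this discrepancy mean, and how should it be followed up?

The likeliest explanation is that many daughter cells are dying, compounded by the way dye profiles overrepresent the best responders. Four divisions give sixteen descendants, so if only 15% of the input divided four times and the rest died, the yield would be 2.4 times the input, with every survivor highly divided. Early loss of founders and later loss of progeny can therefore look alike.

Begin with the existing data. Divide the absolute cell number in each generation by two raised to its division number, and sum the results to estimate how many starting cells are represented. Then harvest whole wells on days 1, 2, 4 and 6 with counting beads, CD19, a viability dye and annexin V. Counts matter more than percentage viability, because dead cells disintegrate.

A rise followed by a plateau or fall suggests death during expansion, commonly from crowding, spent medium or failing feeders. Compare a fourfold lower seeding density, half-medium changes with cytokines every two days, and fresh feeders on day 3 or 4. If IL-21 is present, titrate it over roughly 10 to 50 ng/mL and stain for CD27 and CD38, since it can promote both apoptosis and differentiation into short-lived plasmablasts.

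IL-4 added alongside IL-21 can also reduce viability and yield, even at 1 ng/mL and especially with high CD40L expression. This may vary between feeder lines, so if you use both cytokines, include wells with no IL-4. If it is needed for IgE switching, give it only at seeding, titrate from 0.1 ng/mL, and try plentiful feeders expressing less CD40L.

A sharp drop by day 2 instead implicates thawing, isolation or dye toxicity. Include unlabelled cells, try less dye, and compare fresh with frozen material.

Incomplete recovery is the other main possibility, and the quickest to check. Activated B cells cluster and cling to feeders, so inspect the harvested wells, collect the remainder with EDTA, and count a sample before washing. Make sure the gates include large blasts and CD19-dim cells.

Finally, confirm the undivided peak using labelled, nondividing cells from the same day, and exclude feeders, which can masquerade as dye-negative B cells. If recovery and gating are sound and neither feeding nor cytokine changes help, test another feeder batch and check for mycoplasma.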